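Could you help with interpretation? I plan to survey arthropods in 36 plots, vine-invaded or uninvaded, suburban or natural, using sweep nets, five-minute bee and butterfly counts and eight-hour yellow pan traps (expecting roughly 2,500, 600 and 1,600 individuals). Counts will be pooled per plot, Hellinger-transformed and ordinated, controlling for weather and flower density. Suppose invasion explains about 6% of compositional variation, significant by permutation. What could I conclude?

Hellinger transformation converts each plot's counts to square-rooted proportions, so the ordination compares relative composition and reduces the dominance of common taxa. Pooling weights each method by its catch, here roughly 53% sweep net, 34% pan trap and 13% visual counts. That blend is not a census, but with the same effort in every plot it is a consistent basis for comparison.

You could therefore conclude that invaded and uninvaded plots differ modestly in the composition of the arthropods sampled, beyond what weather and flower density account for. About 6% is a credible effect in field community data, where plot-to-plot variation is usually large. It does not mean that 6% of species changed, and it says nothing directly about total abundance or richness. Any effect the vine has through flower density has also been adjusted out.

Report it as an association with invasion, since the vine was not assigned experimentally, give the adjusted R², and use the taxon scores to show which groups are relatively more or less common under the vine.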